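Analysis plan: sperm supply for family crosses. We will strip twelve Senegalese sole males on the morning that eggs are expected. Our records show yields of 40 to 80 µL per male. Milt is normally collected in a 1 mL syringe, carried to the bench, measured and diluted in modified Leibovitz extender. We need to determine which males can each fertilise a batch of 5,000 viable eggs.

The answer depends on how many sperm remain motile, so the plan starts at collection. Stripped sole milt almost always contains urine, which appears to activate sperm prematurely by changing osmolality and pH. Even the few minutes spent carrying and measuring it cost motility and storage life. We will therefore collect directly into extender.

1. Before handling each male, we will load the syringe with 160 µL of extender, four times the lowest expected yield, bring it to the tip and note the reading.
2. We will massage the testes gently and repeatedly, then press along the ducts towards the pore. Every drop, including the first and any containing urine, will be drawn straight into the extender and mixed gently.
3. Milt volume will be calculated afterwards as final volume minus preload. Very small totals will be checked by pipette in a microtube.
4. We will top up to four volumes of extender per volume of milt. Any overshoot will be recorded as the actual dilution factor, total volume divided by milt volume.
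5. Tubes will be held over ice, then at 4°C.
6. We will activate 1 µL in about 20 µL of seawater and read motility at 30 seconds, in triplicate. Samples will be rejected for little or no movement, regardless of appearance.

Motile supply will be calculated as diluted volume × sperm concentration in the diluted sample × motile fraction. At roughly 1,600 motile sperm per viable egg, each male must supply about eight million. That ratio rests on limited evidence from fresh gametes, so we will confirm fertilisation in each cross.

Motility declines within six hours even in extender, so delayed samples will be retested before allocation. We will report both the proportion of samples still motile and the motility among those.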